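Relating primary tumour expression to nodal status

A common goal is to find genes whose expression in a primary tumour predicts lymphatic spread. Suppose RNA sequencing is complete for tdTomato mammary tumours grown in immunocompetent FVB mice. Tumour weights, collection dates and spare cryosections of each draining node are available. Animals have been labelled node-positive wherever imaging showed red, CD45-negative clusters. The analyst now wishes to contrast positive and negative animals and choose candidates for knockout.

The gene list can be no better than the node labels, and these need rebuilding first. Follicular dendritic cells store tdTomato shed by the primary, even in metastasis-free nodes, and appear as CD45-negative clusters. The positive group may therefore include many animals without spread, diluting true expression differences.

Return to the spare sections and stain at least three separated levels for CD21/35 and IgD, with DAPI. Disregard all mesh-like reporter lying along CD21/35-bright networks in the IgD-defined follicles. Use CD169 and LYVE-1 on adjacent sections to recognise debris-laden macrophages and lymphatics. Without seeing the expression data, count intact, nucleated, marker-negative cells whose cytoplasm is filled with reporter, resolving doubtful ones by confocal imaging. Relabel each mouse using a threshold chosen in advance.

Next, run the expression contrast between positive and negative animals matched for primary weight. Otherwise, genes associated with tumour size may appear to predict spread.

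This deposition has been characterised in only one model, and its false-positive rate is unknown. Tabulate old labels against new ones to see how much it affected this cohort before selecting candidates.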